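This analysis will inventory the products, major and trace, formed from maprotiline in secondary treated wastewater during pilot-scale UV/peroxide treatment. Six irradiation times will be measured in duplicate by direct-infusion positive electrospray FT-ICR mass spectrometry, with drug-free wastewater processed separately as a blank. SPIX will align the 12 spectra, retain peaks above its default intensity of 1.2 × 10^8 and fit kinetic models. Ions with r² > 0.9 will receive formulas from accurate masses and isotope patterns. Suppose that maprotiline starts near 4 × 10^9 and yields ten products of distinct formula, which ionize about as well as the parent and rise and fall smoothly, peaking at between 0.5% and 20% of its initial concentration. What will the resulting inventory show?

The cutoff of 1.2 × 10^8 is 3% of the starting parent signal. Since the products ionize about as well as maprotiline, any that peaks below 3% is discarded before kinetic fitting. A 0.5% product gives about 2 × 10^7, sixfold too low, whereas a 20% product gives 8 × 10^8 and passes easily. Products just above 3% may survive at only one or two irradiation times, too few for a meaningful fit. Neither duplicates nor the blank would expose these omissions.

Handling could add smaller distortions. Vessels and tubing can adsorb this hydrophobic amine, and wastewater salts suppress electrospray, but effects shared with the parent are largely reflected in its measured signal. Residual peroxide could oxidize stored samples, though slowly without UV. None of these is likely to rival the cutoff.

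The inventory will therefore show the major products with convincing kinetics and formulas, but fewer than ten, omitting all below about 3% and possibly some just above. The exact count depends on the yields. To recover the trace products, the spectra should be reprocessed with a threshold based on measured noise, well below 2 × 10^7, and checked against the blank. If noise prevents this, more scans, enrichment or LC-MS will be needed.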